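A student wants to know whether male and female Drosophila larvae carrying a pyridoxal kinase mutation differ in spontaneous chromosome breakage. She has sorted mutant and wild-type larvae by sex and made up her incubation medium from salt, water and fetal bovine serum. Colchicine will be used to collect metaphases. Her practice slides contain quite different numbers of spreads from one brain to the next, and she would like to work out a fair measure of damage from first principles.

The medium contains no added sugar, and that settles how to arrest the cells. When brains of this mutant are incubated with 1% glucose, something like two in five mitotic cells keep a spindle in colchicine, and 1.7 mM tyrosine is included to bring that down by roughly half. Without added sugar, mutant spindles collapse as wild-type spindles do. She can use the standard preparation, and the measure follows from how it produces spreads.

1. Cells must first enter mitosis. She keeps each group of brains in 2 mL of 0.7% NaCl with 10% serum for four hours at 25°C, during which division continues.

2. Dividing cells must then be held with their chromosomes condensed. She adds colchicine to 10 µM at 2.5 hours, so cells accumulate without spindles over the remaining 90 minutes.

3. The chromosomes must be made countable. She applies hypotonic treatment, fixes, squashes and stains each brain, then records its scorable metaphases, n, and their aberrations, a.

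4. The raw count reflects both damage and sample size. If the mean number of aberrations per cell is d, the expected value of a is n × d. A brain with twice as many spreads will show about twice as many aberrations at the same level of damage.

5. Dividing removes that dependence. The quantity 100 × a / n estimates aberrations per hundred cells. If shattering makes a uncountable, she uses the percentage of cells with aberrations for all groups instead.

6. Rare events require many observations, and cells from one animal share a history. She therefore aims for 800 metaphases drawn from no fewer than eight brains in each group, treating each brain as one replicate.

She can then compare male and female mutants directly, with wild-type larvae of each sex providing the baseline.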